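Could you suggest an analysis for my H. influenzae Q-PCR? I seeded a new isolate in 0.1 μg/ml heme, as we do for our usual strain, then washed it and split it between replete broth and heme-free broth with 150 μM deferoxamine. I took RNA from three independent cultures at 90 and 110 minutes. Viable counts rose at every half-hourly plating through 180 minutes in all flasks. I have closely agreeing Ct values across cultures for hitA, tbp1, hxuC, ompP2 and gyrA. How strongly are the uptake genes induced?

Most people would go straight to relative quantification against gyrA, and that is the right choice here. A borrowed low-heme seed causes trouble when a strain cannot tolerate the starvation that follows. The warning is a reproducible fall in viability, even a small one after harvest, which casts doubt on RNA collected earlier. Your cultures were still multiplying 70 minutes after the final sample, and their transcripts agree. Keep your seed conditions and use the data you have.

1. For each sample, subtract the gyrA Ct from the target Ct to obtain ΔCt.
2. For each culture and time, subtract the replete ΔCt from the depleted ΔCt to obtain ΔΔCt.
3. Average the three ΔΔCt values and calculate fold change as 2^(−ΔΔCt). A value of −3, for example, would mean eightfold induction.
4. Work out confidence limits on the ΔΔCt scale and convert them in the same way.

Expect hitA, tbp1 and hxuC to rise severalfold or more, with ompP2 staying near one. Report the two times separately, and state the seed concentration in your methods.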